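A physiologist might reasonably expect an anaesthetic to keep a mouse still and leave its retina alone. In degenerating retinas, however, urethane makes the spontaneous electrical rhythm slower and its spectral peak sharper, by an unknown mechanism. The recording looks cleaner, but a filter designed from it is tuned too low.

Microscopists meet a similar difficulty when they label actin to follow fat cells through fly pupae. Utrophin-GFP displays the filaments clearly but slows the cells, probably because it makes those filaments too stable. In each case, something introduced to permit observation alters the living process, and the quality of the data gives no warning.

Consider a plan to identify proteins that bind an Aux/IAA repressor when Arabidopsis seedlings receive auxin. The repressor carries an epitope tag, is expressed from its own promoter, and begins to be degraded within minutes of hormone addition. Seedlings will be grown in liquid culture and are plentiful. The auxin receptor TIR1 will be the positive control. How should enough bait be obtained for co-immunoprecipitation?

A vanishing target invites a treatment that holds it in place. Applied to living tissue, though, that treatment becomes one of the conditions under which complexes form. Here a proteasome inhibitor would correspond to the anaesthetic or the actin label, and strong repressor and TIR1 bands to the handsome recording. Other partners could dwindle unnoticed and be left off the list.

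There is a thinly documented precedent in human fibroblasts, where MG-132 preserves HMG CoA reductase and increases its association with Insig-1 while decreasing its association with UBIAD1. Proteasome inhibition can thus improve the controls and weaken a true interaction at once. Whether it does so in seedlings must be tested.

Begin with an auxin time course without inhibitor, sampling closely over the first minutes and blotting precipitates for bait and known partners. Harvest when binding has appeared and usable bait remains, and make up the yield with more seedlings. Where resources allow, cross auxin with inhibitor in four arms, since some partners benefit, and compare partner signal per unit of bait. Reject no candidate on inhibited samples alone.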